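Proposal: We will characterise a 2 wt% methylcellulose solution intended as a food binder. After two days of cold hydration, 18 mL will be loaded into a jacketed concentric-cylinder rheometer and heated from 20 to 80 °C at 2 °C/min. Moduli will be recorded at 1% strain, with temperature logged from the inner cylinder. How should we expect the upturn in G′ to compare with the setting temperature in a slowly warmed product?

Review: Incomplete dissolution is the usual objection with methylcellulose, but two days in the cold should answer it.

My concern is that the event and its temperature are recorded in different places while both places are warming. Each follows the heater with its own delay, and the reading errs by roughly the heating rate multiplied by the difference between those delays. A slower sample makes the number high, whereas a slower sensor makes it low.

Your inner cylinder receives its heat through the solution, so I suspect a low reading. That can happen with poly(N-isopropylacrylamide) in such fixtures, although results vary between laboratories and a trailing sensor is only a plausible cause. Methylcellulose also takes time to associate, which pushes the onset upward on fast ramps. The net direction therefore can't be promised, and subtracting a degree or two for supposed sample lag could make the estimate worse.

Please add runs at 0.2, 0.5 and 1 °C/min, each on a fresh portion, and use only the slow range over which the onset holds steady. A thermocouple in the liquid should separate a sensor offset from real kinetics. If the onset is still moving at the slowest rate, turn to isothermal holds.

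Please also avoid equating the upturn with setting. In associating polymers it can precede both gelation and clouding, and it may do so here. Report it as an onset, and locate the gel point separately by seeking the temperature where tan δ is independent of frequency.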